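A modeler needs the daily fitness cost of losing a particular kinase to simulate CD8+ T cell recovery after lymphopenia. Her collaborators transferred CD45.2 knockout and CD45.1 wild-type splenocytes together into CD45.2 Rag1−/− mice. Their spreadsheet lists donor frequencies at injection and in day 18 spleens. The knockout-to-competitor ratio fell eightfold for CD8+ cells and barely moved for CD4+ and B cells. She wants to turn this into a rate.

Begin with what sets the final ratio. Let R0 be a lineage's CD45.2/CD45.1 ratio at injection. The donors differ in both the kinase and their congenic background, which change that ratio by factors G and B. Assuming that these multiply, the harvest ratio is

R = R0 × B × G.

Dividing by input and taking logarithms gives, for each recipient,

L = log2(R/R0) = log2 B + log2 G.

Converting L directly into a cost assumes that B equals 1. For CD8+ cells in these hosts, however, B can be roughly one half to one tenth. An eightfold fall fits B = 1/2 with G = 1/4, but it also fits B = 1/8 with no kinase effect whatever.

CD4+ and B cells cannot supply the missing factor, because their ratios stay level even when CD8+ cells are biased. More recipients would only measure the same sum more precisely.

To separate the terms, create a group in which G equals 1. In every new experiment, run wild-type CD45.2 littermate cells against the same CD45.1 competitors, beside the knockout mixture, keeping hosts, sex, dose and harvest day alike. Measure R0 and R by lineage in both groups. Background then cancels:

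D = mean L(knockout) − mean L(control) = estimated log2 G.

Obtain a confidence interval for D with experiment as a block, and use control variability to plan animal numbers. Knowledge of the bias rests on little evidence, so no borrowed value can replace this group.

The average daily effect is D/18 in log2 units, with negative values indicating a cost. Divide the confidence limits by 18 as well. This describes relative splenic recovery over that interval only. Verify that it follows genotype in a marker swap, and collect absolute counts and division and death measurements before treating it as a growth parameter. The present spreadsheet alone cannot identify the kinase's cost.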